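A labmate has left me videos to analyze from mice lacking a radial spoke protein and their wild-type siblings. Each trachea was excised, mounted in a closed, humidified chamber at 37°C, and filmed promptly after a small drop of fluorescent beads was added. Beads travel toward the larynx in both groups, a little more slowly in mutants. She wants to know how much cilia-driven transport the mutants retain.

I should compare the bead speeds directly and report the modest reduction as it stands. I will measure displacement toward the larynx per unit time, average within each mouse, and calculate 100 × mutant mean/wild-type mean, with a confidence interval based on animals.

A mild deficit would worry me if it came from breathing mice. There, expiratory airflow can move tracer at most of the normal rate even when cilia are immotile. Evidence for that masking varies among labs, and for live data I would check it by measuring additional animals immediately after euthanasia.

These tracheas, though, were cut out and filmed in a closed chamber. No breath passed through them, so there is no airflow contribution to remove and no reason to request another cohort. Sustained movement toward the larynx is evidence of working cilia.

I will make the ordinary checks for stage drift, comparable fluid volumes and similar times since dissection. If those are satisfactory, I will tell her that the mutants retain most of their tracheal ciliary transport under these conditions.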